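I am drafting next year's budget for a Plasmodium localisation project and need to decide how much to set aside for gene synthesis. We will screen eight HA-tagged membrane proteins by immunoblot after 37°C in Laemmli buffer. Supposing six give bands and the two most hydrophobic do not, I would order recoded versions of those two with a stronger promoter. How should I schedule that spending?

A blank lane from a Plasmodium lysate does not establish that a very hydrophobic protein is missing. Such a protein can be undetectable after 37°C in sample buffer and yield a band after room-temperature incubation, even though other multipass proteins blot readily. This is bench lore from one protein and was not a controlled comparison, but your order should wait for the test, since new genes would leave a sample-handling problem in place.

Schedule a repeat blot of the two first. Lyse with protease inhibitors, digest the DNA with DNase I, and combine with an equal volume of 2X Laemmli buffer. Start with 45 minutes at room temperature. Compare against untagged parasites, allowing for faint bands around four-fifths of the calculated mass. A specific band sends the existing line on to localisation. The other six stay at 37°C.

For any target still missing, split a fresh lysate between both temperatures and load equal amounts on one gel. If both lanes are empty, examine transfer, the construct and immunofluorescence.

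Budget the two genes as a contingency, and release the money only when those checks point to faulty constructs or poor expression.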